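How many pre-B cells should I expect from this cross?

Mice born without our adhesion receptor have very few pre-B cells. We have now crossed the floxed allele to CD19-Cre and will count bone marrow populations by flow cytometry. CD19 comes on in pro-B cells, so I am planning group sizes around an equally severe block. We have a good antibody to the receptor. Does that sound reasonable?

Best answer: Measure when the receptor disappears before choosing group sizes. Genotype sorted pro-B, pre-B and immature B cells, and stain each stage. From fluorescence intensities, the fraction remaining is (deleted − background) / (stage-matched control − background).

Plan for a severe block only if most cells lose the receptor before they need it. CD19 expression merely starts the process, because excision takes time, some cells escape, and existing protein lingers. If cells reach the pre-B stage still carrying plenty of receptor, their numbers may be normal even though the gene is required.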